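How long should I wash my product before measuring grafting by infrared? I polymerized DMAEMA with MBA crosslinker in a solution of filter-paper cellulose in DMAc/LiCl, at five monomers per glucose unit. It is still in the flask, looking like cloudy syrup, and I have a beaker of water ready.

No amount of washing dissolves crosslinked PDMAEMA microgel, and adding water traps it in your cellulose, where it can account for most of the apparent grafting. Fortunately, particles of about 30 µm are removable beforehand. Dilute the syrup fivefold with dry DMAc/LiCl (6.6 wt% LiCl), centrifuge at 1,450 × g for 10 minutes, and run the supernatant through a 10–16 µm frit. Now precipitate the filtrate, wash for five days with water changes, and vacuum-dry. Use its 1724/897 cm⁻¹ ratio as a relative index, which still does not prove bonding.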